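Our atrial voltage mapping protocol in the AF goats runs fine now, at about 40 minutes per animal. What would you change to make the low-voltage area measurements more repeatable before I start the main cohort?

I'd fix the rhythm and rate at which you map, then measure repeatability before changing anything else.

1. Map during pacing from one site at one cycle length, such as 400 ms, about ten minutes after any cardioversion. If the goats won't stay out of AF, map them all in AF, using 5 to 10 seconds per site and the median beat amplitude.
2. Keep anaesthetic, posture, ventilation, fluids and temperature consistent, and settle them before building geometry.
3. Lock the catheter type, filters and acceptance rules. Reasonable starting points are 30 to 300 Hz, points within 3 mm of the shell and interpolation limited to 5 mm.
4. Report low voltage as a percentage of mapped surface, with fixed rules for excluding veins and annulus. Choose the cutoff in advance, ideally from the fifth percentile of baseline goat maps in the same rhythm. Report median voltage too, since area jumps when values sit near the cutoff.
5. Map four or five goats twice, withdrawing the catheter and rebuilding geometry in between, and analyse them blind. Repeat on another day if the study is longitudinal.

If the repeat differences are well below your expected effect, start the cohort. Export the raw signals so you can reanalyse every animal with identical settings.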